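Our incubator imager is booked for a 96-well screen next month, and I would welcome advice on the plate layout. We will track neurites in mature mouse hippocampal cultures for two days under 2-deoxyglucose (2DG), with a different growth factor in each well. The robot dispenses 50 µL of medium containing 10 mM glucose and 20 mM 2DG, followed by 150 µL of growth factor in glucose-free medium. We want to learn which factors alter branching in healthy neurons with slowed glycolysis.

Change the dispensing recipe first. Your second addition leaves 2.5 mM glucose and 5 mM 2DG. The ratio is still 1:2, but neurons tend to die more as both sugars are diluted, so your screen could end up ranking protection from injury. A glucose-only well would not necessarily warn you, because an otherwise adequate supply can fall short under 2DG.

Put 10 mM glucose and 20 mM 2DG in both liquids. Before screening, run a pilot at final concentrations of 10/20, 5/10 and 2.5/5 mM. For each, include that glucose level alone and a control with mannitol replacing 2DG. At 48 hours, have the imager calculate propidium iodide-positive nuclei divided by Hoechst-positive nuclei, and repeat with independent preparations.

Adopt a mixture that matches its control, confirm survival through a third day, and verify a drop in NADH/NAD+ about two hours into treatment. If death persists, increase glucose. Support for particular concentrations is slim, so run the pilot with the screen's actual density, volume, glial content and supplements.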